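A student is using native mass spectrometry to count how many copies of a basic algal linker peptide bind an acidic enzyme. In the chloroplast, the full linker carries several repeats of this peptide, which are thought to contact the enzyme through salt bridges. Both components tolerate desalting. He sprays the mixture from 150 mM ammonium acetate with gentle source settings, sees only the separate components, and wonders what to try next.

A single repeat must hold on here through charge attraction, unaided by its neighbors.

1. Would 50 mM ammonium acetate be low enough? It may not be, since even 20 mM can screen away most binding. Exchange both partners into about 5 mM.

2. Could he isolate the complex by gel filtration first? He should use about 5 mM NaCl, since 10 mM may separate it, and tolerate free peptide sticking to the resin.

3. What needs checking? These thresholds are thinly supported, so he should raise salt gradually. Low salt invites nonspecific pairing, so he should compare charge-neutralized variants by thermophoresis.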